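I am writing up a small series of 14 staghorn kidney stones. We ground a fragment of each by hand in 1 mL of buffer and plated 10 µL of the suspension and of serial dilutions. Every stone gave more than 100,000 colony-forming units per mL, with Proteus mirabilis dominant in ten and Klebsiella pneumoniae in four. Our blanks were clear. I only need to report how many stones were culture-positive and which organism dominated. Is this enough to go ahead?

Yes, report it as it stands. The way a stone is crushed matters for positivity when counts lie near the detection limit. With 10 µL plated from 1 mL, that limit is 100 colony-forming units per mL. A stone yielding only a few colonies can then appear negative if hand grinding leaves its organisms trapped, and a brief bead-beating cycle is the better choice.

All your stones exceeded that limit more than a thousandfold. You have no negative or borderline cultures for better release to change, so reprocessing would still give you 14 positives. Heavily colonized stones usually grow with either treatment, and the clear blanks argue against contamination at the bench.

State that all 14 stones were culture-positive, with Proteus mirabilis dominant in ten (71%) and Klebsiella pneumoniae in four (29%). Calculate each count from a countable plate as colonies multiplied by 100 and by the dilution factor. In the methods, give the grinding procedure, volumes, media and incubation conditions, and describe the organisms as those recovered under these conditions. No further bench work is needed.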